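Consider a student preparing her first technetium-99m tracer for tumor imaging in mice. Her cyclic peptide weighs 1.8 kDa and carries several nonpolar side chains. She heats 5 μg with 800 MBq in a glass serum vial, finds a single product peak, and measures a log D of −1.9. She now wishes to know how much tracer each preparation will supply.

The tempting answer is nearly all of it, but she should provisionally count on less than a fifth. Nonpolar regions can anchor even a hydrophilic complex to glass, and at this scale the wall may take most of the peptide, twice what generic capacity figures suggest or more. The remaining solution still looks pure.

The remedy is silanized glass with modestly more peptide. Try 5, 15 and 30 μg under working conditions, beside an untreated control. Count each withdrawn solution and emptied vial. Recovery is the decay-corrected fraction of starting activity withdrawn, and supply is starting activity × recovery × purity × decay factor.

Using 15 μg, or 8.3 nmol, lowers her molar activity to 800/8.3, about 96 GBq/μmol. This need not be a sacrifice, because tumor uptake can be greatest with some carrier present. She should find that range by biodistribution, recording injected mass, and then confirm a suitable formulation at full scale.

These expectations rest on limited evidence. Silanization may leave substantial losses, and a vial that already releases its contents needs no replacement.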